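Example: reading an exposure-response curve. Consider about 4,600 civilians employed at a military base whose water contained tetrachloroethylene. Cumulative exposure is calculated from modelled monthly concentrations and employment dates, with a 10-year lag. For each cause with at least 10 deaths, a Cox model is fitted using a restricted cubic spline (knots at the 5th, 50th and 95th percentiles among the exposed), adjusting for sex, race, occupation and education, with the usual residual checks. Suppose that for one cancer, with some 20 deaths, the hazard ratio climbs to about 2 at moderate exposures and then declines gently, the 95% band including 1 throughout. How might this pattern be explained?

I would start with how little information supports the curve. With about 20 deaths, perhaps only a handful lie at high exposure. Even an even split into two groups gives a standard error of roughly 0.45 for the log hazard ratio, or a factor of about 2.4 either way at 95% confidence. Moving two or three deaths could flatten your decline.

The spline is meant only to smooth, but it also restricts the shape, so could the knots have made the hump? Three knots give just two exposure parameters and force straight tails. They influence where a peak appears and can render a plateau as a slight downturn. However, the model can also fit a flat or steadily rising line, so the deaths determine whether it bends. Other reasonable knots would probably shift the peak while leaving an equally uncertain picture.

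The exposure calculation also does more than assign dose. Because it uses employment dates, it partly measures staying in work, and healthier people stay longer. This can depress risk at high exposures, although the 10-year lag reduces the effect of leaving because of the cancer itself. Modelled concentrations also miss how much water each person used, so some of the supposedly most exposed will have received little. Either could contribute to a gentle decline, but neither is needed to explain one this imprecise. The covariate adjustment and residual checks cannot exclude them, and I assume age is your time scale.

The likeliest explanation for the shape is sampling variation, especially as you fitted curves for several causes. The data are compatible with no effect, a modest rise or a plateau, with survivor selection and exposure error as possible contributors at the top. Report an imprecise, inconclusive elevation at moderate exposure, and don't interpret the decline as evidence that higher doses are less harmful.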